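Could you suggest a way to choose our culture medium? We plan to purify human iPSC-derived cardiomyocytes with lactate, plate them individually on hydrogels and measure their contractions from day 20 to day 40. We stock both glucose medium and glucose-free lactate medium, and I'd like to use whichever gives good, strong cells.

The usual shortcut is to pick whichever looks stronger after a few days, but that can select the poorer long-term medium. Cells put back in glucose can be bigger and more forceful at day 20, then lose strength and become unmeasurable sooner.

Not every lab sees this, so divide a batch between your two media and follow roughly 100 identified cells in each to day 40, recording force and how many remain measurable. If lactate sustains both better, confirm with a fresh batch and stay in lactate. If glucose does as well, use glucose.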